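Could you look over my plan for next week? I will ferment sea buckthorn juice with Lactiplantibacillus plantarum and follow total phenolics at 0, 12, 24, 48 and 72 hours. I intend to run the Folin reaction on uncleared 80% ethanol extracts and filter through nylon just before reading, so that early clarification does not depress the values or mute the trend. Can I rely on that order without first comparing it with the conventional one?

Yes. In sea buckthorn juice, fermented or unfermented, your order avoids the drop of about a fifth to a third that comes from clarifying first. That drop is uneven and can hide much of a rise during fermentation. You would need a comparison only if you wanted to switch to clearing the extracts beforehand.

At each time point, strain through 400 mesh cloth and give 1 mL of juice 30 min of sonication with 4 mL of absolute ethanol. Do not slip in a high-speed spin, since that lowers the reading too. Let the Folin reaction finish, filter through 0.22 μm Nylon 66 and read at 760 nm. Put standards and reagent blanks through the same filtration, and include a sample blank with the colour reagent left out. Leave some spare time, as the filtering is reportedly slow.

What remains unsettled is how closely these higher numbers match the actual phenolic content, so present them as Folin values with the preparation stated. Go ahead with your order at all five time points.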